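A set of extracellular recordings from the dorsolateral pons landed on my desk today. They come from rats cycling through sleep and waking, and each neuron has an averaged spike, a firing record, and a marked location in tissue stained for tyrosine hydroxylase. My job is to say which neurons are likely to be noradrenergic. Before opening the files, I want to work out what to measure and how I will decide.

Ordinary spikes vary greatly in length, but their phases stretch in step. Noradrenergic-type spikes have much the same first phase as ordinary ones, yet take disproportionately long to reach the trough. Width alone would therefore confuse them with slow ordinary spikes, while a ratio removes the shared stretch. I cannot lean on a notch either, because many of these cells have none.

First, I will give every spike the same filter. I will use 0.3–3 kHz, since the guide values assume that band and glass electrodes.

Second, I will flip the averages as needed so the main peak points up, and fix one definition of onset. From there I will measure D2, ending where the trace crosses baseline after the peak, and D3, ending at the bottom of the next trough. D3 divided by D2 is the number I need. If ordinary spikes do not come out near 1.5, I should revisit my landmarks.

Third, I will plot D3 against D2, looking for a tight line of ordinary cells with the late-trough cells scattered above it.

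Fourth, I will make a histogram of the ratios while blind to sleep-wake firing. Anything over about 1.7 is a candidate. That number was chosen after the fact on little evidence, so my own gap takes precedence, and no gap means no split.

Fifth, I will call candidates putative noradrenergic only where the mark lies among tyrosine hydroxylase-positive neurons, since other cells can share the shape. Everything else goes under "other."

Finally, I will recompute the ratio across states and rates, because faster firing can nudge it upward, and rerun the analysis with close calls swapped. Regular waking discharge near 1 Hz, with an interval coefficient of variation of 0.5 or less, would reassure me. REM silence cannot be a criterion if it is also an outcome. If anyone needs certainty, we will need juxtacellular labeling.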